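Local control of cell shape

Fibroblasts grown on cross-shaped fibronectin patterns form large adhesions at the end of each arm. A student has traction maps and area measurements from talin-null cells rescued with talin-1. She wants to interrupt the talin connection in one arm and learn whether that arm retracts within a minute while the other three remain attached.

The connection must carry force until a chosen moment and then let go within seconds. A photocleavable PhoCl or PhoCl2c insert meets the first requirement, but tension cannot be trusted to make it release quickly. Intense 405 nm light can also cause retraction by itself. This limitation is known only from talin, and its cause is unclear.

The noncovalent AsLOV2-Zdk2 pair bears talin-scale loads for minutes in darkness and needs very little light to open. Divide talin after residue 447 into head–mCherry–AsLOV2 and Zdk2–YPet–rod. Choose V416L, whose slow rebinding limits reconnection between pulses, and verify that spreading requires both chains.

Record at 514 and 561 nm, avoiding 488 nm. Scan one arm with repeated 458 nm pulses, beginning near 3 mW/cm² with four iterations, and measure its area against baseline. Release should send the rod inward while the head stays behind, with retraction in tens of seconds and persistence of unlit adhesions. To exclude light damage, give a light-insensitive AsLOV2 construct the same exposure.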